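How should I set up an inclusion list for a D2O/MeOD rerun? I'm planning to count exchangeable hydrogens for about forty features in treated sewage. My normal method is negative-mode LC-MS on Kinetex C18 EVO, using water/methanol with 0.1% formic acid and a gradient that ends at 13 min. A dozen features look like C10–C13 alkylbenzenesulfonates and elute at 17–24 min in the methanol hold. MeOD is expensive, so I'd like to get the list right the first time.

Run dodecylbenzenesulfonate in both eluents before you schedule those dozen features. Include a late neutral compound, use unscheduled full scan with a long hold, and pull out their predicted masses over the whole chromatogram.

This is worth the MeOD. On your setup, alkylbenzenesulfonates from the hold can turn up as much as 10 min or so ahead of their normal times in D2O/MeOD, squeezed into taller peaks near the end of the ramp. A list centred on 17–24 min could trigger after they have gone.

If your standard shifts forward, try listing every late feature from 11 min to a little past its normal time, and use the same range for pairing. Treat that as a provisional setting and adjust it to the standards. Check 13–16 min first, following the C10–C13 series by mass. Leave their m/z values as they are, because the single deuterium comes off during ionization.

Features within the gradient can keep their usual times with 0.4 min windows. Rerun the standards whenever you change MeOD lots.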